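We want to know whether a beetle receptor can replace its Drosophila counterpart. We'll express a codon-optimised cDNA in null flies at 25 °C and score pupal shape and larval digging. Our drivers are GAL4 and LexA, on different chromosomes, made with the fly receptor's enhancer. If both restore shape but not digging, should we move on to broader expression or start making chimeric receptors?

Either move would treat these as two independent verdicts, although they rest on a single piece of material. Results with a common dependency go astray together. DNA repair offers an example: two stains for broken DNA can both disappear while the breaks remain, possibly because the signalling that feeds them has failed. It takes a physical measurement of the breaks to find out.

Your common dependency is the enhancer. Should it depress digging, a perfectly capable beetle protein would seem deficient, or seem to be needed in more cells, and you would build chimeras for nothing.

An enhancer fragment from the gene under study can do just that, impairing a behaviour in otherwise normal flies while permitting rescue of shape. Nobody knows how often. First compare digging in larvae carrying each driver alone, at the rescue copy number, with matched larvae lacking it. Normal shape won't serve as this control. Then find a driver from an unrelated gene, confirm that it reaches the candidate neurons and leaves digging intact, and use it to express the beetle and fly cDNAs in parallel, with neither original driver present.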